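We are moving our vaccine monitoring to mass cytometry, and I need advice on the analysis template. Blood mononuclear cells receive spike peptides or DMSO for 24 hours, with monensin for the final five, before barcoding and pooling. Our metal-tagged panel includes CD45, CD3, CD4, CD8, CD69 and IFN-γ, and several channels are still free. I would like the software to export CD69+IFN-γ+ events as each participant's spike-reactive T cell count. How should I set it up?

That export would label cells that never recognised spike as spike-reactive. Over a day in culture, IFN-γ released by specific T cells switches on NK, γδ and mucosal-associated invariant T (MAIT) cells, which can outnumber the real responders. This happens in the well, whichever instrument reads it. These cells also gain CD69, and the DMSO sample lacks the trigger, so neither safeguard removes them.

Assign three free channels to TCRγδ, Vα7.2 and CD161. Have the template take live CD45+ singlets, keep CD3+ events to drop NK cells, and discard both TCRγδ+ cells and Vα7.2+CD161-high MAIT cells. Only then should it split CD4 from CD8. Export responders as a percentage of each cleaned subset, minus the equivalent DMSO value.

In the first batch, inspect which lineages contain the IFN-γ, and confirm that MAIT frequencies agree between paired barcodes, since marker loss could hide these cells. Expect the largest correction in CD8, which most MAIT cells express. If scheduling permits, cut stimulation to about eight hours to largely avoid the problem.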